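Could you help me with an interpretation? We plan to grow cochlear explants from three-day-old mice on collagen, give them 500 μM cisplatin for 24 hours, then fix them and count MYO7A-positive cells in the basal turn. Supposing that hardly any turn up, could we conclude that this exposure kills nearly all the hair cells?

Your count needs a poisoned cell to keep making its own label. Injured cells often stop, and become invisible while still in place. Cells infected with a fluorescent reporter virus, for instance, can go dark as they die and be scored as uninfected.

Here, every unstained hair cell would be recorded as dead, so you couldn't draw that conclusion. This exposure leaves nearly all hair cells intact but MYO7A barely detectable, probably by inhibiting protein synthesis.

Add phalloidin and a nuclear dye, and count every bundle or cuticular plate above an intact nucleus, however weak its MYO7A. Give parallel explants 24 hours without drug, and expect the staining to return almost fully.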